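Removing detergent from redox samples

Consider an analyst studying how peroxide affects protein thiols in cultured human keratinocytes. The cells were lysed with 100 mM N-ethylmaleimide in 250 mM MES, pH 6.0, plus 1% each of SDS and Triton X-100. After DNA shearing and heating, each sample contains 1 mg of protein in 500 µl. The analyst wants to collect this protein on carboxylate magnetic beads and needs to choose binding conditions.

Such a lysate is ready for ethanol-driven bead capture, known as SP3, without neutralization. Roughly nine tenths or more of its protein should bind.

Intuition suggests otherwise, since SDS-coated proteins and carboxylate surfaces repel one another, and some folded proteins withstand considerable ethanol. Yet even albumin is captured efficiently from this buffer. The probable reason is that ethanol weakens detergent binding and causes denatured chains to aggregate, while concentrated MES dampens repulsion. Raising the pH needlessly gives up protection against thiol oxidation.

Mix the sample with 5 mg of drained beads, add 500 µl of ethanol and shake for five minutes. Collect magnetically for two minutes, reserve the supernatant, and wash five times with 80% ethanol before digestion.

Binding loss equals the protein mass in the supernatant divided by the mass loaded, and a gel with known standards can estimate it. Final peptide yield cannot, because later steps also lose material. None of this establishes that acidity improves capture, and buffers below pH 6.0 call for a pilot.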